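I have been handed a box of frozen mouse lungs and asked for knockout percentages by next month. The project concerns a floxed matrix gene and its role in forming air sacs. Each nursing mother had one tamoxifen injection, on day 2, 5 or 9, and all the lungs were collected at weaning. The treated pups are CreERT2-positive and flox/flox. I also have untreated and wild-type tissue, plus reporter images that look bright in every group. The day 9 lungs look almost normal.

I could measure day 2 and let the images vouch for the rest, but a reporter need not recombine like my gene. In kidney, measured Pkd1 deletion through milk can drop tenfold or more over this age range, well beyond what growth explains. That evidence is slim and may not transfer to lung, so I need to find out directly.

First, I will extract DNA from several litters per injection day, since siblings share a mother and her dose. I will check that nobody carries a rearranged null allele, which would send me looking for flox/+ littermates.

Next comes duplex droplet PCR, at about 100 ng per 25 µL, with one amplicon within the floxed segment and one beyond it. Calling their ratio R, and the wild-type ratio R0, I get percent deletion from 100 × (1 − R/R0). Heterozygotes would need a multiplier of 200.

Undeleted controls will tell me my noise. If their ratios scatter by 0.02, that is two percentage points, and I cannot see 1%. Anything within that scatter gets reported as an upper bound, assuming the excised DNA is gone.

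It may still be there as circles, though, making deletion look smaller. My groups have had different times to dilute them, with unknown consequences. I therefore want a recombined-junction assay at all three ages, calibrated against known mixtures. Junction copies divided by outside copies, times 100, will give the percentage.

For day 9, I will prepare for 1% or less. My 100 ng holds roughly 34,000 floxed copies, or about 340 junctions at 1%. I will pool wells until I count at least 100 positives, for about 10% counting error, and put day 2 and untreated DNA on every plate.

Only if deletion proves comparable will I suggest that older lungs need this gene less. Otherwise, I will propose a dose pilot at each age.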